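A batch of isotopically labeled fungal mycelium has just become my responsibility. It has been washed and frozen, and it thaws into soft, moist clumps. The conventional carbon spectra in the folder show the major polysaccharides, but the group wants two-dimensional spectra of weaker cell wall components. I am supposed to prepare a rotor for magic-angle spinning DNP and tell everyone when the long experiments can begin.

My first instinct is to soak the clumps in radical solution, since they look like sponges. But wet hyphae do not guarantee radical near the wall polymers, which are tightly packed and partly hydrophobic. That is probably why mixing alone can leave the enhancement near 1, however long I wait. Grinding in the solution can bring it to around 30. Since averaging time goes as the inverse square of sensitivity, being gentle could cost me a factor of about 900.

I will make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O, 60:30:10 by volume, and add 50 µL to about 5 mg of moist mycelium in a small mortar. Then comes the step that matters most: I will grind thoroughly for 10–15 minutes, with a timer running. Neither a quick knead nor an overnight soak can replace it. About 3 mg of the well-hydrated material goes into a 3.2 mm sapphire rotor, which I will cool to about 100 K.

Next I need two carbon cross-polarization spectra, identical except for the microwaves, to calculate ε = I(on)/I(off). I must use the anomeric peaks at 99–105 ppm, because glycerol can be strongly enhanced while the wall gains nothing. I will measure the buildup time there too. An enhancement near 30 with a buildup of 3–5 seconds would tell me the radical is well distributed.

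If the wall responds poorly, especially with slow buildup or strong solvent enhancement, I will regrind. If even the solvent is unenhanced, I will check the radical and microwaves.

The evidence behind these numbers is narrow, so they are starting points for my fungus. Fresh cells in later batches might reduce the radical more, in which case I would wash thoroughly and grind cold before shortening the grind. To check for structural changes, I will repeat the conventional spectrum on ground material and compare it with those in the folder. The group gets a schedule once the wall enhancement is confirmed.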